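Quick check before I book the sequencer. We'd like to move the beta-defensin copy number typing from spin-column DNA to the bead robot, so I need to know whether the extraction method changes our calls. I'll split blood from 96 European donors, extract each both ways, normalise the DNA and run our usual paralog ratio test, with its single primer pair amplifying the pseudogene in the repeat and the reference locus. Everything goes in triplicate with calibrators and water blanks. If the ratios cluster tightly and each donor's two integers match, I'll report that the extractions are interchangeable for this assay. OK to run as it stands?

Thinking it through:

I'd expect the two extractions to agree. A paralog ratio test amplifies test and reference with the same primers in the same tube. Most differences in yield or purity should therefore cancel.

How could the robot change the calls anyway? Beads and columns can give different fragment lengths and leave different residues. If one locus melts less readily, that could shift the ratio. Would your design miss such a shift? I don't think so. Every donor is extracted both ways, so a shift large enough to matter should show up as loose clusters or mismatched integers. That is the very thing you are testing.

Could both extracts agree and both be wrong? Yes, a variant under a primer could do that. But it would belong to the donor and affect both extracts alike. You are claiming interchangeability, so it wouldn't undermine your conclusion.

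Is the sample too easy? Europeans commonly carry two to seven copies, with four the most frequent. Among 96 donors I'd expect a useful number with five or six. Those are the calls where a small proportional bias bites first. Very high copy numbers will be scarce, but that is an ordinary limit for a validation of this size. Carryover on the robot worries me little, since mixing enough DNA to alter a call should also disturb the paired results.

Could calibration hide a difference? It could if each method were rescaled separately to its own clusters. A real offset would then vanish. Running each donor's two extracts on the same plate, against the same calibrators, closes that gap at no cost.

I find no convincing route to a false pass, and I'm fairly confident of that. Book the sequencer and run it as planned. If the ratios cluster and the integers match, you can report the extractions as interchangeable for this assay on blood.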